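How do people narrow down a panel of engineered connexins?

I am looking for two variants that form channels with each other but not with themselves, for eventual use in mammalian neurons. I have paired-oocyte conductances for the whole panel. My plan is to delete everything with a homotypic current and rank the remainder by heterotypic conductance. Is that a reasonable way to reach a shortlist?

Your first filter could throw away good proteins. Homotypic coupling can appear in oocytes and yet be undetectable in mammalian cells or animals. That knowledge rests on very little, and other positives may well carry over, so treat each one as a reason for a mammalian test.

Keep the promising heterotypic pairs and tag them green or far-red. Transfect HEK293FT populations separately, mix them, and measure label exchange by flow cytometry. After gating out doublets, divide dual-labelled cells by transfected cells and multiply by 100. Expect roughly 1–3% for incompatible pairings and 12–25% for compatible ones, but rely on your own controls, with about six replicates. Cover self, partner, Cx36 and Cx43, and inspect trafficking so that a stranded protein doesn't pass as selective.

Follow up with dual patch clamp in cells without Cx43 or Cx45. Shortlist partners that conduct together and show convincingly negligible current alone, whatever the oocytes said. Reserve redesign for unwanted coupling that survives this step. In animals, include each variant on both sides, and record directly from neighbouring neurons if weak coupling would matter.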